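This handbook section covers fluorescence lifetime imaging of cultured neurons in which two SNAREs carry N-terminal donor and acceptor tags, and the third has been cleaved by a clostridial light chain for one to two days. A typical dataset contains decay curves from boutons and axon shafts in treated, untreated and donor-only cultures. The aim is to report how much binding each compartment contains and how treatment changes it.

1. Expect treated boutons to remain hotspots, roughly 12–16% bound. Cleavage clears post-fusion cis complexes, but the other two SNAREs stay associated, probably as binary complexes promoted by the active zone. That explanation remains an inference.
2. Define zero with donor-only cells, because subtracting silenced boutons discards real binding.
3. Fit two exponentials. Unless incomplete decay is modelled, multiply each amplitude by 1 − exp(−T/τ), for pulse interval T and lifetime τ. The normalised fast amplitude, A1, gives the bound fraction.
4. Match acceptor expression near endogenous levels, because A1 rises with it.
5. Calculate untreated A1(bouton) − A1(shaft), choosing adjacent shaft without docked vesicles. Equilibrated cis complexes cancel, leaving a rough prediction for treated boutons. Allow several extra points for syntaxin/VAMP2.
6. Cross-check with C-terminal syntaxin/VAMP2 tags, which isolate the cis pool.
7. Judge cleavage by substrate staining and loss of shaft signal, since hotspots survive successful treatment. Exclude crowding with a homotypic pair.
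8. Never interpret residual FRET as release readiness, because proximity does not require fusion competence.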